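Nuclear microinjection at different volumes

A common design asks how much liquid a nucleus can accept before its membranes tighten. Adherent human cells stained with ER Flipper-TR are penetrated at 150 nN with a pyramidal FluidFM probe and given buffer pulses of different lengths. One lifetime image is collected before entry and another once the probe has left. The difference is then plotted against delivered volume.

That difference combines entry, injection and exit. Removing a pyramid appears to stress the cell afresh, lifting envelope and ER lifetimes above their values in contact. This can happen without any injection, so assigning the whole change to volume overstates the effect of the liquid.

Use sharpened cylinders where possible. They avoid the exit rise and concentrate the load near the tip, which also exposes effects of actin drugs that pyramids can hide. If pyramids are required, include cylinders of similar stiffness and penetrations without a pulse.

Keep dwell time and retraction speed constant. Image at baseline, in contact before and after the pulse, directly after exit and five minutes later. For the envelope, ER and contact site, subtract successive lifetimes to separate the stages. An exit increase indicates probable added stress if it exceeds both drift in untouched cells and creep in injected cells with the probe left in place.

Support for this behavior is limited, so establish its magnitude on your own instrument first.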